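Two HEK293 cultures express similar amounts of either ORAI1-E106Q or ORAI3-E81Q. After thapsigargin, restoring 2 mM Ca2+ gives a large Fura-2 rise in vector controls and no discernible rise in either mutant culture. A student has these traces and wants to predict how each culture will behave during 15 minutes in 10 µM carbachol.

Start with what each assay measures. Fura-2 reports cytosolic concentration, which reflects influx opposed by clearance. A flat add-back therefore shows only that influx J lies below some detection limit D.

During oscillations, the store pumps are working and recapture much of the released Ca2+. If each cycle loses an amount q from the cell, sustaining frequency f requires an average influx of roughly J = qf. Nothing requires qf to exceed D. Whenever qf ≤ J < D, a cell can have both a flat add-back and continuing spikes, and two mutants with identical add-backs can behave differently.

This explanation is inferred, as the residual influx has not been measured. It fits E106Q inhibiting HEK293 oscillations less than E81Q does, with neither blocking fully. The balance also varies with cell type, since E106Q largely stops HSG salivary cells.

The student must therefore establish J ≈ 0 experimentally. Record both cultures in carbachol and 2 mM Ca2+ beside vector controls and ORAI triple knockouts, comparing frequencies and response types. Then add 5 µM Gd3+. Spiking that stops was probably supported by residual entry.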